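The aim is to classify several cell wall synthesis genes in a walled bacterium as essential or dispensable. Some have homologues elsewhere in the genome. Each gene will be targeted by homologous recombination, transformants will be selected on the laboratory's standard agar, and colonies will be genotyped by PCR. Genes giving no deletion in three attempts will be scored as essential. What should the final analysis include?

A quick tally from standard agar could label a gene essential even though its mutant would thrive on that same agar. Walled *Kitasatospora viridifaciens* gives no *murG* deletions under routine selection. It does give them on high-sucrose L-phase medium (LPMA), where osmolarity perhaps induces the backup gene *mglA*, and these mutants subsequently develop and sporulate normally on routine plates. Three attempts on one medium would simply repeat such a miss.

We will therefore test whether LPMA helps with our genes:

1. Divide each knockout transformation between standard agar and complete LPMA containing horse serum.
2. Process a known dispensable gene alongside, to check that both arms can deliver deletions.
3. Maintain isolates on their selection medium until sensitive PCR excludes any intact copy.
4. Tabulate confirmed deletions divided by colonies screened, by gene and medium.
5. Transfer confirmed mutants to standard agar and compare them with the parent.

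Genes that resist deletion in both arms, with working controls, will remain candidates for essentiality. Any gene whose confirmed mutant grows after transfer will be scored as dispensable.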